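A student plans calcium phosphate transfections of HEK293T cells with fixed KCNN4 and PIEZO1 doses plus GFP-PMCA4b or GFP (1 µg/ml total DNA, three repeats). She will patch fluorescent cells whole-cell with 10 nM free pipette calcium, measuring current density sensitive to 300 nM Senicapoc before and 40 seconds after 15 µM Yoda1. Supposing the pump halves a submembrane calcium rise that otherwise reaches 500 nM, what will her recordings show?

Let's start with the channel's calcium curve. KCNN4 is half activated at roughly 300 nM, with a Hill coefficient of about three to four. At 10 nM it is essentially shut, so we expect almost no Senicapoc-sensitive current in either group before Yoda1. Once PIEZO1 admits calcium, 500 nM gives us roughly 80 to 90% activation, while 250 nM gives roughly 30 to 40%. We are on the steep part of the curve, where halving calcium matters. Senicapoc at 300 nM is well above its blocking concentration of around 10 nM, so the subtraction should capture nearly all the KCNN4 current.

Now, could making an extra membrane protein reduce the amount of channel at the surface and mimic inhibition? It could, since soluble GFP doesn't compete for membrane insertion and trafficking as the pump does, and our near-zero baseline tells us nothing about channel number. But we would need to lose more than half the channels to reproduce the predicted effect. With channel doses fixed and total DNA matched at a moderate level, a smaller loss is more plausible, and it would deepen the decrease without changing its direction. Recording separate cells with saturating pipette calcium, around 10 µM, would let us check capacity.

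We might also wonder whether dialysis starves the pump or buffers away the rise. She needs MgATP and modest buffering in the pipette, but the stated 500 and 250 nM already assume that influx and pumping both work, so this doesn't alter our calculation.

Her recordings should therefore show negligible Senicapoc-sensitive current at baseline, a large current 40 seconds after Yoda1 in GFP cells, and a clear but smaller one in GFP-PMCA4b cells. As a rough estimate, pump cells will reach 35 to 45% of control current density, a reduction of about 60%.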